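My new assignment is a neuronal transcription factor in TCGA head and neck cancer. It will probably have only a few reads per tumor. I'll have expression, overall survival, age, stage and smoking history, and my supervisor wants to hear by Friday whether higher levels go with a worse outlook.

So few reads remind me of LHFPL5, where the pipeline changes patient rankings and can decide significance. Low abundance is only a possible explanation, but one file would leave me blind to the same trouble here.

Comparing sources seems a fair first check. I'm making GDC STAR primary before touching outcomes, with legacy RSEM alongside. I'll standardize both in one shared patient set and keep the Cox specification identical. Friday's slide gets both hazard ratios and intervals, the Spearman correlation and the median-switching fraction. Should the conclusions disagree, I'll headline STAR and say the answer is source-dependent.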